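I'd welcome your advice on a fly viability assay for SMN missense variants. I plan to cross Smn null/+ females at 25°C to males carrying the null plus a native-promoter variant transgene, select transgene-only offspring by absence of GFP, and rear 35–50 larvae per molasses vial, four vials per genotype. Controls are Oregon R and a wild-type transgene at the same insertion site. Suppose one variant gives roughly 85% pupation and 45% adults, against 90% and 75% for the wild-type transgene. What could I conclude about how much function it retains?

A transgenic rescue assay works most cleanly when the transgene is the animal's only source of the protein. SMN does not fully meet that condition, because heterozygous mothers load normal RNA and protein into their eggs. To explain this result, however, that supply would have to support nearly half the animals through metamorphosis. It is diluted and degraded during larval growth, and Smn nulls with the same maternal supply die well before adulthood, mostly as larvae. Maternal SMN can therefore mask an early requirement, but cannot account for 45% adults. Null siblings lacking the transgene would show that baseline directly.

The assay also relies on comparable expression. A shared promoter and insertion site make transcription similar, provided copy number matches, so the wild-type transgene is the proper reference. Its 75% adult yield already includes any shortfall of the construct itself. The variant protein could be less stable, but that would be a real route to lost function, which a western blot could help distinguish from lower activity per molecule.

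The supported conclusion is that the variant is a partial loss-of-function allele retaining substantial activity, enough to support development to adulthood after the maternal supply fades. Pupation is nearly normal, and the deficit appears mainly during metamorphosis or eclosion: taking both percentages from starting larvae, about 53% of pupae yield adults, against 83% for the control. Adult yield is 60% of control, but this does not mean 60% molecular activity, because survival depends nonlinearly on SMN function.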